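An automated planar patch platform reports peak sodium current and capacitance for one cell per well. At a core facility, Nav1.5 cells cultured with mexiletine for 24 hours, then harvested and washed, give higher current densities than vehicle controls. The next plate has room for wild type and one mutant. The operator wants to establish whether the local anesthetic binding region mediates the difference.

Each well's signal reflects the functional channels accumulated during culture, multiplied by the fraction left unblocked. Washing brings that fraction toward one, so the treated-to-vehicle ratio reports the slow gain.

An informative mutant must remove that gain. F1760A, the familiar choice, weakens acute block yet preserves mexiletine's enhancement, falsely clearing the region. Y1767A removes the enhancement, so give it the spare wells.

Run both constructs with both pretreatments across independent transfections, and compare their current density ratios. Wild type above one with Y1767A near one supports a binding requirement, although folding or gating changes remain possible.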